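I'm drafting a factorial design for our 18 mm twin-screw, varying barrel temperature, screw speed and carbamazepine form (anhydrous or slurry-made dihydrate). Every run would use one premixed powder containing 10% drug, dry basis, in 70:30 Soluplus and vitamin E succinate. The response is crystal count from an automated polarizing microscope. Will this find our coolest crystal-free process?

Move the drug to a second feeder that discharges into molten carrier, just ahead of a 90° kneading block. Delivered there, the dihydrate loses its crystallinity at 60 °C, whereas some anhydrous crystals survive even 140 °C. Experience at the extruder is that premixing cancels this benefit, so your entire design could miss it. Fix the upstream melting zones at 140 °C and vary only the downstream temperature, going as low as torque allows. Include dihydrate at 60 °C, 200 rpm and 6 g/min total, and budget for roughly seven times the hot-running torque.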